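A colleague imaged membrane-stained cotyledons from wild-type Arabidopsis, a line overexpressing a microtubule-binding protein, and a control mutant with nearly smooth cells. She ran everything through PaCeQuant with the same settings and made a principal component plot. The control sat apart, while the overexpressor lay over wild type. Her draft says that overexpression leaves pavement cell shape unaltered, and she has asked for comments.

The claim is premature. PaCeQuant can miss big, heavily lobed cells, so an overexpressor with extra lobing could be represented mainly by its most ordinary cells. The smooth control only demonstrates sensitivity to reduced lobing. Testing individual features from the same table would inherit the bias.

The essential addition is a sample the software did not choose. With genotypes hidden, she should outline in ImageJ every whole, sharp cell touching a diagonal across each field. She should record area, circularity (4π × area / perimeter²) and solidity (area / convex hull area), then mark which of these cells PaCeQuant lost or fragmented. Comparing lost and detected cells within that sample allows for the diagonal's own preference for big cells.

Next she should calculate the difference from wild type by each method, using plants as replicates. Shape-dependent losses or conflicting answers mean reporting the hand outlines. "Unaltered" requires their confidence interval to rule out a meaningful change.

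The line may still prove normal. Evidence for this bias is thin, and overlap alone does not imply hidden lobing.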